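The light-activated enzyme bPAC is meant to make the messenger cAMP in a chosen part of a cell. In brain organoids, a cytosolic version serves as the negative control for one placed in cilia. After prolonged activation, however, both change cell fate, possibly because continued production floods both compartments.

The bacterial activator BjaR is meant to turn on a reporter in response to an inducer. Produced heavily from a high-copy plasmid, it starts transcription without one. The common pattern is that a distinction fades when one ingredient is too plentiful.

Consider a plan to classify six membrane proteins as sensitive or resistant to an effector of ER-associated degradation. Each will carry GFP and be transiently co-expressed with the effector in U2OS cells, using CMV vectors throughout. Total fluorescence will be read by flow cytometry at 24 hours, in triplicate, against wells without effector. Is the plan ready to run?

The plan judges selectivity from heavily expressed proteins, although cellular control is often selective only over a limited range of supply. The substrates stand where cAMP and BjaR stood, and the distinction at risk is between sensitive and resistant. Fluorescence could remain high in both classes, so that real targets are missed.

A pilot is needed first. In HeLa cells, CMV-driven substrate can largely escape destruction while bound by abundant effector, probably because the downstream machinery is saturated. U2OS cells may or may not share this limit. Express the substrates from a weaker promoter, such as SFFV U3, confirming that they are dimmer. Titrate 50 to 500 ng per well in six-well plates at fixed total DNA, and choose a level below which the fraction remaining falls no further. Tune the effector after that, and include a known sensitive substrate before classifying anything as resistant.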